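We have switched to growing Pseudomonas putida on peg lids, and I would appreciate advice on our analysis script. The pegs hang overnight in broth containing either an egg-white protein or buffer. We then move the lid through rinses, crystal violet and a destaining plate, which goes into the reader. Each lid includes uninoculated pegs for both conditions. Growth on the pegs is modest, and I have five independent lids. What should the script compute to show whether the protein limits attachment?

A quick script that subtracts each condition's uninoculated pegs could report inhibition where none exists. Protein can cause more staining on sterile plastic than in a culture, so its background need not add to the biofilm signal.

Have the script plot all four raw groups, so you can check your own pegs. Use uninoculated buffer pegs as the blank for both inoculated groups, calculate protein minus buffer for each lid, and test those five differences. Output uninoculated protein minus uninoculated buffer as a separate interference result, without deducting it from the treatment effect.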